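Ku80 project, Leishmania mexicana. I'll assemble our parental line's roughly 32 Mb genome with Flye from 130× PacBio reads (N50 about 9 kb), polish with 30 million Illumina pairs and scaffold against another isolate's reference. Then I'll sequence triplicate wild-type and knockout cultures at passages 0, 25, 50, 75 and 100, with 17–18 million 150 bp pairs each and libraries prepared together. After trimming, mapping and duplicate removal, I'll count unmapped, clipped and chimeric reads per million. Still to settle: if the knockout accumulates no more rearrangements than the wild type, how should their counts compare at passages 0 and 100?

I'm relying on a method that works best when the reference represents nearly everything sequenced. Leishmania has repeated gene arrays, variable chromosome copy numbers and abundant kinetoplast DNA, so my assembly will be imperfect, and scaffolding against another isolate could add wrong joins. Still, both lines descend from the assembled parent and map to the same sequence. Those errors should give a shared background, and chromosome copy changes create no new junctions.

Missing kinetoplast minicircles could matter more for unmapped reads, because their share can vary between DNA preparations. I have no reason to expect a consistent genotype bias, though, and I can filter them out. The knockout's resistance cassette adds a fixed offset, but a few kilobases in 32 Mb is roughly a hundred reads per million, probably small beside the background. Adding it to the reference removes that contribution.

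I therefore expect similar, nonzero counts in knockout and wild type at passage 0, and similar counts again at passage 100. Both may drift with culture, but there should be no consistently widening gap. That would argue against a large excess of rearrangements, although these totals could miss rare events or changes within long repeats.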